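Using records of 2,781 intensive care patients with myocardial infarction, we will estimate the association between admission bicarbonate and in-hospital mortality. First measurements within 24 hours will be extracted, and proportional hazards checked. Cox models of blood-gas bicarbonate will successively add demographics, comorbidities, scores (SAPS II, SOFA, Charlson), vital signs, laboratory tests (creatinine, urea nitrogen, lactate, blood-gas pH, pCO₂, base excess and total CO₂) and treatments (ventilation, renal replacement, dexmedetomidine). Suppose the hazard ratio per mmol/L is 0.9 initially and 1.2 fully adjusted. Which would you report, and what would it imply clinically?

Let's write down where the bicarbonate number comes from. A blood-gas analyser measures pH and pCO₂, then calculates bicarbonate using the Henderson-Hasselbalch equation. Base excess comes largely from the same inputs, and total CO₂ is bicarbonate plus about 0.03 times pCO₂ in mmHg.

Now we ask what each adjustment does. Demographics and comorbidities make patients more comparable. The blood-gas terms, however, ask what happens when bicarbonate rises by 1 mmol/L while everything that determines it stays fixed. No patient can do that. The remaining variation is mostly rounding, mismatched sampling times and curvature that linear terms miss. This near-redundancy is easily enough to turn 0.9 into 1.2, and neither 2,781 patients nor a satisfactory proportional hazards check repairs it. Taken literally, 1.2 would mean about six times the hazard across 10 mmol/L.

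We also have milder overlap. SAPS II includes bicarbonate points, lactate and renal markers describe causes of its fall, and ventilation or dialysis may follow from the acidosis. These could appreciably weaken the association, but are much less likely to reverse it so strongly. We can check by inspecting variance inflation factors and removing the four blood-gas terms, which should make the reversal disappear.

So we report 0.9 as the initial association and refit for our main estimate, omitting pH, pCO₂, base excess, total CO₂ and treatments started after sampling. We show sensitivity to lactate and SAPS II, and use a spline because both extremes of bicarbonate may carry risk. We disclose 1.2 as the result of a model with no useful clinical interpretation. The refitted ratio will probably lie between roughly 0.9 and 1, meaning that low admission bicarbonate marks higher mortality, plausibly through poor perfusion and renal dysfunction. Neither figure tells us whether giving bicarbonate would help or harm.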